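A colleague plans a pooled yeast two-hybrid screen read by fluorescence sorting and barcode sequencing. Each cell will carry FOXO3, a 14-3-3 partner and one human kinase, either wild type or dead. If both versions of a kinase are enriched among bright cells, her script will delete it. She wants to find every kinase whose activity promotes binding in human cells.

The deletion rule lets a yeast reporter decide what activity does in human cells. In growth-based two-hybrid assays, dead PAK5 supports estrogen receptor α pairing with 14-3-3β, yet only active PAK5 raises receptor phosphorylation and pull-down when overexpressed in HEK293 cells. Her screen might hide similar cases.

She can check by expressing FOXO3 in mammalian cells with matched active or dead kinase, or neither, then comparing the phosphoprotein-to-total stain ratio of immunoprecipitated FOXO3 and, separately, its pull-down by recombinant 14-3-3. Until then, the script should save these hits as undetermined.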